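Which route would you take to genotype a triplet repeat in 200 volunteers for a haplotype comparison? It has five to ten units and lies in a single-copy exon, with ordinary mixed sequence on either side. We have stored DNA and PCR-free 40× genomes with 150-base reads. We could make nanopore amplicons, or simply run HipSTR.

Best answer: Counting from randomly placed reads depends on enough of them crossing each allele and anchoring on both sides. Support dwindles when a repeat takes up most of the read or its surroundings occur all over the genome. That is the likely reason why longer normal alleles of an Alu-embedded repeat get miscalled, and why they need deep long-read amplicons with an independent size check.

Your longest allele, though, is 30 bases, in unique sequence. With ten anchoring bases per side, expect 20 × (150 − 30 − 20)/150, or about thirteen spanning reads, against fifteen for your shortest. Neither allele is starved of evidence. Run HipSTR on the genomes with its normal filters, and go on to your haplotype comparison.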